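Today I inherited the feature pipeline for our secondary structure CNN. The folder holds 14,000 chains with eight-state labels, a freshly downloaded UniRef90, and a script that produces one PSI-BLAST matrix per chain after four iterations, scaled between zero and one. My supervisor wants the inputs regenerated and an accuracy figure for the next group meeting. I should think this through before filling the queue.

What is the matrix for? It should tell the network about the local structure of this particular chain. Four iterations make sense for hunting remote homologs, but those relatives can differ locally and probably wash out what I need. A profile that late could cost me around two points. The main change, then, is to keep round 1 and put round 2 beside it.

I'll settle the split first. Every test chain must fall below 25% identity to all the training and validation chains.

For the searches, I'll use whole sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and write the matrices through `-out_ascii_pssm`. If I forget the last-round flag, I won't get the profile built from round 2's hits. I'll set the hit cap in the thousands so that near-duplicates don't crowd out everything else. Inclusion can start at an E-value of 0.001, which is only a convention.

Before launching everything, I'll open the output for five chains and look for both matrices. Early convergence needs a fallback, so the script will copy the first matrix into the second slot.

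The parser must take the log-odds, since using percentages could undo the whole gain. Two blocks of 20 give me 40 profile features, followed by the one-hot encoding. The old scaling turns out to be a sigmoid, which squeezes high scores together. I'll remove it, expecting a fraction of a point at best.

Reports from different labs conflict, so I need my own check. On validation data, I'll run each round separately against the pair, then raw against squashed scores, with several seeds and a bootstrap that resamples chains. If lots of chains have thin alignments, I'll append a third round for a subset.

Only then will I run the test set, once. That number goes on the slide, because a much-reused validation score could be a few points too high.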